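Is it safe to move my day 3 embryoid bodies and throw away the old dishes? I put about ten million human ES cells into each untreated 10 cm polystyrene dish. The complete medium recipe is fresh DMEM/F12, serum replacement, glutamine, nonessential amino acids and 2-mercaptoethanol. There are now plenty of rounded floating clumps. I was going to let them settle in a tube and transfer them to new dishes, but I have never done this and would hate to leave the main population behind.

Yes, go ahead. The floating clumps are the population you want.

Collecting only the liquid becomes a mistake when human ES cells are seeded sparsely in fibroblast-conditioned medium with 10 µM Y-27632 continuously present. Blocking ROCK weakens their myosin II-dependent junctions, and in that medium they attach to untreated plastic and grow mostly apart. Your recipe is unconditioned and contains no ROCK inhibitor, so that cause is absent. At your seeding density, floating embryoid bodies are the normal result.

Swirl each dish gently and transfer the suspension to a conical tube with a wide-bore pipette. Let the aggregates sink for about five to ten minutes, then remove the spent medium without disturbing the loose pellet. Add warm medium of the same recipe and move them gently into new untreated dishes. You can discard the old ones.

Continue feeding about every other day. Some dead single cells in the discarded liquid are normal. At your endpoint, assess differentiation with markers for the three germ layers as usual.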